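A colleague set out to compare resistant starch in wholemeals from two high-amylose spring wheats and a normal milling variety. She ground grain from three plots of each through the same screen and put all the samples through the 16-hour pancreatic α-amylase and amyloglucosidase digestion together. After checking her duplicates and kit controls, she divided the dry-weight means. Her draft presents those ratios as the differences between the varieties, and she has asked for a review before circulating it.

Repeat the comparison with a second α-amylase lot before presenting these ratios as properties of the varieties. Enzyme lots with identical activity labels can give wholemeal results about twofold apart, while kit controls and purified starch scarcely change. Since the size of the shift depends on the flour, two high-amylose wheats can look far apart with one lot and nearly equal with another. Her careful single run could not reveal this.

She should first copy the lot number from the enzyme bottle and reserve enough to finish the work. If it cannot be identified, she should start afresh with two known lots. Her matched milling, three biological replicates, dry-weight basis and side-by-side layout should all stay. Each run also needs stored portions of normal and high-amylose reference wholemeals, in addition to the kit controls.

Next, she should test both lots on the same flours over several runs, changing no other reagent, and calculate the variety ratios within each lot. If they disagree, the draft must show both and claim only what holds under both. The broad contrast with normal wheat is more likely to survive than the gap between the high-amylose varieties.

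Those runs will also prepare her for switching lots. For each flour, she should take ln(new-lot result / old-lot result) in every run, find the mean and its confidence limits, and exponentiate all three. One correction is defensible only if the resulting factors agree across flours. If they differ, or the original enzyme runs out, retained samples need reassaying together.

To explore any discrepancy, she can purify starch from the same grain and test it with both lots. If only the wholemeal disagrees, the flour matrix is implicated, though the starch figure cannot stand in for the flour.

Her lots may well agree. The evidence is too narrow to say how often they differ, by how much at worst, or which gives the true value.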